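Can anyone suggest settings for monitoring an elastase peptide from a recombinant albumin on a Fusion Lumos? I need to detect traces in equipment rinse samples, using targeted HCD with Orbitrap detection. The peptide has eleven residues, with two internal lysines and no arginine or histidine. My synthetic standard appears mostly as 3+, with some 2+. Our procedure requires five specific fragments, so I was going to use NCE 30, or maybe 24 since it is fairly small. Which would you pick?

Your main ion has three charges and only two basic residues. Count Arg, Lys and His wherever they occur, without the N-terminal amine. When charge exceeds that count, the ion is overcharged, and the unheld proton probably lets the backbone cleave at very low energy. That is a better warning than the lack of a basic C-terminus.

I would guess about 16 for your 3+ ion and 26 to 30 for the 2+. Even 24 could be well past the peak. Your five-fragment requirement does not move my guess upward, because several specific fragments can already be abundant at half the default. More energy can destroy the long ones, so don't try to use up the precursor.

The evidence for a gap of exactly ten units is thin, and these starting values belong to the Exploris 480. Measure on your Lumos as follows.

1. Infuse the standard, making sure nothing else in the mixture shares its isolation windows.
2. For each charge, run NCE 4 to 42 in steps of 2, with five scans per setting in random order. Starting at 20 could miss the peak altogether.
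3. Remove precursor-derived ions and keep fragments at least three residues long.
4. Average the replicates and rank the fragments afresh at each energy. Choose the energy that maximizes the fifth-ranked fragment's absolute intensity.
5. Check that this signal declines both above and below your choice.
6. Divide it by the fifth-ranked intensity at NCE 30. The benefit is clear if the ratio is at least 1.5 and a one-sided Welch's test on the replicate scans gives p below 0.05.
7. Confirm by LC-MS which charge dominates, and record reference spectra at the selected energy.

Enter the result for that precursor alone. It won't carry over to wide-window DIA, where many precursors share one setting.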